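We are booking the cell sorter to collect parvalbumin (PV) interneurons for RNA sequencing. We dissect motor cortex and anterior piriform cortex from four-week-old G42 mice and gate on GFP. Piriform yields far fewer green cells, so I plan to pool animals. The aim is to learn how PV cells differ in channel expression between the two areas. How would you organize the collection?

A reporter that labels few cells in a region may be labeling a different cell type there. Neocortical G42 cells are fast-spiking, whereas piriform ones are high-resistance, adapting neurons with broad spikes. Pooling would collect more of that other population, and you could mistake differences between types for regional differences within PV cells.

Sort both areas from a PV-Cre reporter instead. Evidence on piriform G42 cells is limited and their PV expression is unsettled, so before sequencing any, stain sections for PV and compare overlap, density and laminar position with GFP.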